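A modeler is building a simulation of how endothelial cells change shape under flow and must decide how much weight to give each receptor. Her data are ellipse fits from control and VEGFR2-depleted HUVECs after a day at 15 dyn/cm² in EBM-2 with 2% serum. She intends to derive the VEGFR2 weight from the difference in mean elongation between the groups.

Elongation E, the major axis divided by the minor, is always measured in some medium m. Her difference is therefore D(m) = E(control, m) − E(knockdown, m).

For VEGFR2, expect D near zero in EBM-2 despite receptor phosphorylation, but positive in M199, with or without supplements. Alignment behaves likewise, while Tie-2 matters in both. One medium thus cannot supply a universal weight.

She should measure both at matched serum, shear and donor, then test I = D(M199) − D(EBM-2), since existing evidence is limited. If I differs from zero, each medium needs its own weight.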